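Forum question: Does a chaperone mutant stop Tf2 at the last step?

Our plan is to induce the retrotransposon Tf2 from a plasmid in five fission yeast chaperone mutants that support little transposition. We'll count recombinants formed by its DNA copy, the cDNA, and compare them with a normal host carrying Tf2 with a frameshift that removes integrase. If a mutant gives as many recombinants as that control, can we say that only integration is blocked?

**Best answer:** Recombination counts can depend on integrase as well as on cDNA supply. For the related Tf1, expressed from a plasmid in fission yeast, a frameshift leaves about half of normal recombination, while stable but catalytically dead integrase leaves about two-thirds. That gap isn't established for Tf2, but if it carries over, your control would pass mutants with an additional defect.

Run wild-type, frameshift and integrase active-site versions of Tf2 together in the normal host, with one reporter and at least three independent isolates each. Confirm background transposition for both mutants and normal integrase levels for the active-site version. Induce in liquid and count recombinants per viable cell. Use the active-site baseline if it is reproducibly higher, and keep the frameshift if they agree. Immunoblot integrase and the structural protein Gag in all five hosts, setting aside any with either down twofold or more.

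**Asker:** How much can I trust that, and what if the scores overlap?

**Reply:** It calibrates your assay without proving which step fails. Measure cDNA directly in low or ambiguous strains, and pursue those that clearly pass with normal protein levels.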